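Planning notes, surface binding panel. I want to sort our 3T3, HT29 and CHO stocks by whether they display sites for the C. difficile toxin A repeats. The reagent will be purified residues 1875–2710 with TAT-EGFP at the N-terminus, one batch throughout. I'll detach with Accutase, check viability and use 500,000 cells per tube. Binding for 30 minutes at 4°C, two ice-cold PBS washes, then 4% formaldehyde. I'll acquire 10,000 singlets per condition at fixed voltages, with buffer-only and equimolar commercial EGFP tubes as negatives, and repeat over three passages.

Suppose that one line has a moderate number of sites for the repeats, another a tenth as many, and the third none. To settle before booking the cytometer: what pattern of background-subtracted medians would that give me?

Let's imagine we finish with clean negatives, good viability and three agreeing passages, yet classify the lines wrongly. Which step could our controls have missed? Buffer reports autofluorescence, and commercial EGFP reports sticking by EGFP. Neither contains TAT, so we would credit anything TAT binds to the toxin repeats.

That is likely here. TAT is strongly cationic and binds heparan sulfate and other anionic surface molecules, which ordinary 3T3, HT29 and CHO cells all carry. Working at 4°C suppresses uptake but allows surface binding, and two PBS washes remove TAT poorly. We then fix it in place. To obscure the weak line, TAT need only contribute about a tenth of the moderate line's specific signal. Its sites are so abundant that it could well exceed the whole of that signal.

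Let's put up purely illustrative numbers. We hope for 100, 10 and 0. If TAT adds 200 to each, we get 300, 210 and 200, and subtracting EGFP removes none of the excess. If the lines differ twofold in TAT binding, even the order can change.

Could Accutase mislead us too? It might trim some receptors or proteoglycans, but brief treatment is unlikely to erase either kind of binding, so this is a smaller concern.

We should therefore expect all three lines to read positive, including the one without sites, with the tenfold difference compressed and the ranking possibly following surface heparan sulfate. Before booking, we should make EGFP-repeats without TAT, which surface binding doesn't need. If we must use this batch, we need equimolar TAT-EGFP on each line and competition with excess unlabelled, TAT-free repeats. The competable portion would be our evidence for sites, though the weak line may still be lost in the background.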